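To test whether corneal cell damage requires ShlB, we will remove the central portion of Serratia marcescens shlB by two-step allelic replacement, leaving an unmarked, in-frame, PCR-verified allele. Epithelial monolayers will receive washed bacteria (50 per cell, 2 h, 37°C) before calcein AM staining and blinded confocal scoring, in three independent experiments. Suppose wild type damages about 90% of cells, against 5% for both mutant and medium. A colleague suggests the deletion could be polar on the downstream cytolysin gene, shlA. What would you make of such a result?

I start with what calcein reports: a cell is bright if its esterases cleave the dye and its membrane retains the product. Bacteria are too small to pass for healthy epithelial cells, so a mutant well scoring like medium means a largely intact monolayer. If the deletion had no bearing on damage, I would expect something near 90% there too.

Could the protection come from lost shlA expression? Polarity usually arises when an inserted cassette interrupts transcription, or when a premature stop exposes the message to termination or disrupts translational coupling. An unmarked, in-frame central deletion avoids these, because ribosomes still reach the normal stop and the junction with shlA is preserved. The deletion could conceivably remove an internal regulatory element or destabilise the message, but it would have to suppress ShlA severely to bring damage down to background. I see no reason to expect that.

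Meanwhile, there is a direct explanation. ShlB is the outer membrane protein that exports and activates ShlA, so a mutant making normal amounts of ShlA should still lack its cytolytic activity. For the same reason, finding no ShlA in the supernatant would not demonstrate polarity.

I would read the result as good evidence that ShlB is required for essentially all the damage detectable at this dose and time, most likely through secretion and activation of ShlA. Restoring damage with shlB alone in trans would formally confirm the assignment, and I would expect it to work.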